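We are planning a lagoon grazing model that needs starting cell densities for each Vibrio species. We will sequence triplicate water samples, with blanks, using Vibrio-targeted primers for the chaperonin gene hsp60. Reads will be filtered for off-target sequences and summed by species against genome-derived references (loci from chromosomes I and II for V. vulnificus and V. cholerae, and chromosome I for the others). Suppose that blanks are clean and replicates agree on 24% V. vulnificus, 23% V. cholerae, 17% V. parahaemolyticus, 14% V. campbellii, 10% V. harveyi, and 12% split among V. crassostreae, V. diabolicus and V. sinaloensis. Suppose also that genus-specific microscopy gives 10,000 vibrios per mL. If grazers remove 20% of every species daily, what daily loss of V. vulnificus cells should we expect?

My first instinct is to take 24% of 10,000 and remove a fifth, giving 480 cells per mL per day. That assumes a share of reads equals a share of cells, so I need to see whether it does.

Clean blanks and off-target filtering make contamination an unlikely problem, and agreeing replicates argue against sampling noise. The microscopy counts only vibrios, so it supplies the right total. None of that would expose a bias repeated in every sample, though.

The references suggest just such a bias. They include loci on both chromosomes for V. vulnificus and V. cholerae, but only on chromosome I for the rest. Although hsp60 is often treated as a single-copy marker, these two species have two loci, and their reads are being summed. If both amplify, each genome is counted twice.

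I can't simply halve 480, because correcting those species also changes the total. V. vulnificus becomes 12 units, V. cholerae becomes 11.5, and the others stay at 17 plus 14 plus 10 plus 12, or 53. The sum is 76.5, so V. vulnificus makes up 12 divided by 76.5, or about 15.7% of cells. That gives roughly 1,570 cells per mL, of which a fifth is 314.

Could I be overcorrecting? The second copy might have diverged enough to amplify poorly, and its presence in the references doesn't prove that it contributes equally. That is a real risk, and I can check it in the same data by separating the reads by locus. If the two contribute very unequally, I would recalculate using only chromosome I reads for every species. Replication in growing cells can also shift gene dosage, but I have no stated growth differences to justify a further adjustment.

I'm fairly sure that copy number needs correcting, and less sure of the exact figure. Subject to that look at the loci, I would start V. vulnificus at about 1,570 cells per mL and expect a loss of about 310 cells per mL over the first day.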